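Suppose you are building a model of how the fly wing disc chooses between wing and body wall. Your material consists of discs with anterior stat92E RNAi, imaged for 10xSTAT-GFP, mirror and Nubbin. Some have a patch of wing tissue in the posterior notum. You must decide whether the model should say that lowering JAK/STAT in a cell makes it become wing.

Did the transformed cells experience lower signalling?

They probably experienced more. The pathway restricts its ligand, Unpaired, so depleted anterior cells oversupply responsive posterior cells, which can lose mirror and gain Nubbin.

Which measurement should precede writing the rule?

Compare posterior GFP with the same region in separate control discs. Treating it as the baseline conceals the rise and could reverse your rule.

Which inhibitor would isolate local loss?

Use anterior dominant-negative Domeless. This truncated receptor traps Unpaired, so expect inhibition, perhaps milder, without the posterior wing patches.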